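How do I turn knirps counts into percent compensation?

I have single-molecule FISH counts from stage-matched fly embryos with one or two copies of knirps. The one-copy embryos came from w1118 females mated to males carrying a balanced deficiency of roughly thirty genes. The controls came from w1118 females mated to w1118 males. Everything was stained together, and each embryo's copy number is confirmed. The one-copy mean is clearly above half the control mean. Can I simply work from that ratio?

Yes, you can. The time to distrust such a ratio is when the one-copy embryos have mothers carrying a multigene deficiency and the controls have normal mothers. The eggs may then differ, which can lift even a zygotic transcript and exaggerate compensation. In your crosses, the deficiency came through the males and every mother was w1118. The maternal genotype is already matched, so go ahead with the ordinary calculation.

1. Reduce your data to one value per embryo, such as mean transcripts per cell in the expression domain. Define that domain in the same way for both groups.

2. Divide the mean of the one-copy embryos by the mean of the two-copy embryos, and call the result R. With no compensation you expect 0.5, and with complete compensation you expect 1.

3. Calculate 2R − 1 and multiply by 100. This is the percentage of lost expression that has been recovered. For example, an R of 0.70 would mean 40%.

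4. Resample embryos with replacement within each group a few thousand times, recalculating R each time. The 2.5th and 97.5th percentiles give a 95% interval. Resample whole embryos, because cells from one embryo are not independent.

5. Convert both ends of the interval with the same formula. If the interval for R lies wholly above 0.5 and below 1, describe the compensation as partial.

6. Report the estimate, its interval and the genotypes of both parents in each cross.

If you later want to attribute the recovery to feedback, try an allele that makes mRNA but no functional protein. One copy against two copies of that allele should give about 0.5 if feedback is required.

Crossing deficiency females would tell you whether this deficiency has a parental effect, but your main estimate would still come from the embryos you have already counted.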